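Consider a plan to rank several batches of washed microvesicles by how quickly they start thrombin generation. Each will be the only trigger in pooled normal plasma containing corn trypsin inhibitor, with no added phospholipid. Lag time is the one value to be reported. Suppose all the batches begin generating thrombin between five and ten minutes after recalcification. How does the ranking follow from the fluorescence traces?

Thrombin cleaves the substrate, so the rate of fluorescence increase yields the thrombin curve. Lag time comes from the curve's onset, whereas total area requires its return to baseline.

With weak vesicles, tissue factor pathway inhibitor delays onset and leaves curves unfinished, and lags beyond about 20 minutes repeat poorly. Quantifying those samples requires blocking that inhibitor in plasma without corn trypsin inhibitor.

Here every onset falls within ten minutes. Such short lags repeat well in this plasma and need no finished tail. Therefore keep the plasma, add no antibody, and rank the batches by mean duplicate lag time.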